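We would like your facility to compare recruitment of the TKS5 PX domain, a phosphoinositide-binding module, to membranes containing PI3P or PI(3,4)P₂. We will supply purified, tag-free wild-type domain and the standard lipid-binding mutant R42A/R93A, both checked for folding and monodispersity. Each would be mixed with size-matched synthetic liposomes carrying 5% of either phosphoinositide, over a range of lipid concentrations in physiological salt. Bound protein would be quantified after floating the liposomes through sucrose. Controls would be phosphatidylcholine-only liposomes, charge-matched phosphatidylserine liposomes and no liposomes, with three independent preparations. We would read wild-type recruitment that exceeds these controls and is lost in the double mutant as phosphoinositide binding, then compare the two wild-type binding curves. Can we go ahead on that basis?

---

Swapping PI3P for PI(3,4)P₂ changes charge as well as headgroup shape, so at 5% each, a basic domain might favour the bisphosphate through simple attraction. The double mutant alone would not exclude that, since losing two arginines weakens general electrostatic binding along with the pocket. But the design includes charge-matched phosphatidylserine, so each phosphoinositide can be judged against a membrane of equivalent charge. That objection falls away.

Might the mutant fail because it is damaged, or the wild type bind because it clusters? Both have been checked for folding and monodispersity, and there is no tag to dimerise them or contact the membrane. The no-liposome sample reveals protein carried into the top fraction, and flotation leaves aggregates behind. Matching liposome size deals with curvature, while equal mole fractions should give similar numbers of exposed headgroups.

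I also wonder whether the mutant tests both lipids fairly. From general knowledge of PX domains, some have a second basic site, so genuine binding could survive mutation of the usual pocket. Nothing stated points to that here, and these substitutions target conserved pocket arginines expected to serve either headgroup. Any such binding would also be visible, because the mutant is being run on both lipids. It could not create a false positive under the proposed rule.

Then there is the spin. A complex that dissociates faster can lose more protein while floating, so the curves report retained protein and give only apparent affinities. The request is to compare recruitment under identical handling, however, and that does not need true equilibrium constants. Titrating lipid keeps saturation at one concentration from hiding a preference, and three independent preparations will show whether a difference exceeds batch variation.

Each alternative I can make specific is either covered by an existing control or lies outside the claim. I am reasonably confident that the comparison will be interpretable, whichever lipid wins, and my answer is yes, go ahead on that basis.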